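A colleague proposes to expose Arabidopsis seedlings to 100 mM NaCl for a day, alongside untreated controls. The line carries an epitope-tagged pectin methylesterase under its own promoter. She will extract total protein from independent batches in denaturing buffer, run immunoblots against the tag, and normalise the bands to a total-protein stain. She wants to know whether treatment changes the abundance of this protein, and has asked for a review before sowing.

An immunoblot band arises when an antibody binds protein that has been denatured, separated and transferred to a membrane. Within the linear range of detection, its intensity follows the amount of tagged protein loaded. The enzyme does not have to act on pectin at any stage.

That settles the main concern a reviewer might raise. Comparing extracts can mislead when their catalytic activity is used to decide whether salt affects pectin methylesterase in the plant. Treated and untreated Arabidopsis seedlings give similar extractable activity, while sodium salt in an assay gel strongly increases the reading and soluble pectin from treated seedlings gives stronger de-esterification signals. For that question, one would assay an extract with and without added salt and also probe the wall. Her question concerns abundance, and whatever causes the mismatch in activity measurements, ordinary extracts are suitable for answering it.

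She should carry out the work in the usual way:

1. Grow treated and control batches together and harvest them at the same time, so that age and time of day are matched.
2. Freeze the tissue promptly and extract every sample identically in the denaturing buffer.
3. Measure protein with an assay compatible with that buffer, and use a dilution series to find a load within the linear range.
4. Run equal loads, placing both treatments on each blot. Include an untagged plant to identify nonspecific bands.
5. Record the total-protein stain, probe for the tag, and image without saturation.
6. Divide each background-corrected band signal by its lane's total-protein signal, then compare treatments with independent batches as the replicates.

Her conclusion should be worded in terms of the amount of this tagged protein recovered, which is what she set out to measure. Neither salt-supplemented activity gels nor pectin blots are needed for that claim. The plan should go ahead as written.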